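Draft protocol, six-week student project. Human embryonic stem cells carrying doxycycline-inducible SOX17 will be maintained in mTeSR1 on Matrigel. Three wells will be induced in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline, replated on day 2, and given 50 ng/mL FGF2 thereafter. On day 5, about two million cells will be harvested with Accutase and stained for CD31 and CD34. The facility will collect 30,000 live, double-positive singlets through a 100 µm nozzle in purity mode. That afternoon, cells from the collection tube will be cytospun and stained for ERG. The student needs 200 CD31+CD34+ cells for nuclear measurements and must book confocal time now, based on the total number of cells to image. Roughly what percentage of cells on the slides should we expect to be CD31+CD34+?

The slides receive cells from the collection tube, so the relevant figure is the purity of the sort. Induction efficiency determines how long sorting takes and whether enough cells are available. Collecting 30,000 from two million requires a net yield of 1.5%, and a shortfall would mainly mean fewer cells per slide.

Other cells could dilute the sorted population if something in the preparation supplied them. However, mTeSR1 and Matrigel form a feeder-free system, and no carrier cells are added before the cytospin. Matrigel fragments could cause clumping, but singlet gating and purity mode reject most aggregates and coincident events, and fragments have no nuclei to be counted.

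The gate could also be misled. Doxycycline is weakly fluorescent, but at 500 ng/mL, followed by washing, it is an implausible source of signal in both antibody channels. Accutase can trim some surface proteins, but it is routinely compatible with CD31 and CD34 staining, and lost signal would chiefly reduce yield. Dead cells that bind antibody nonspecifically are excluded by the live gate.

After sorting, a few hours leave little opportunity for contaminants to multiply or for the cells to change identity. The 100 µm nozzle is suitably gentle. Cytospinning loses cells and flattens nuclei, but there is no evident reason for it to favour the few contaminants strongly. ERG staining need not match the surface phenotype perfectly, although that does not alter the proportion sorted as double-positive.

About 95% of the intact cells on the slides should therefore be CD31+CD34+, with 90 to 98% a typical range for this kind of sort. Confidence is high, provided the positive population is reasonably distinct. At 95%, about 211 cells contain 200 double-positives, and at 90% about 223 do, so the student should book confocal time for roughly 225 cells.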